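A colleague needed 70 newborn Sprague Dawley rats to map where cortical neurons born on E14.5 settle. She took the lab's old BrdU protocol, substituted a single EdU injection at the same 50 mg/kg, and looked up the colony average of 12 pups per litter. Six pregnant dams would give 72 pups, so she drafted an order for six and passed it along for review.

The dose should change before this order goes out. EdU is more toxic than BrdU, and its damage unfolds over later cell divisions. Even one injection above about 25 mg/kg can leave fewer pups at birth, so her untreated average may promise too many.

She should inject 25 mg/kg. Doses of 10 to 25 mg/kg have little effect on rat litters and still label neurons clearly.

She also needs a margin for ordinary variation. Expected litter size, m, is the colony mean times the fraction retained, which should be near one at the reduced dose. For roughly 95% assurance, she needs the smallest number of dams n with n × m − 1.645 × s × √n ≥ 70. If the standard deviation s is 3 pups, that means seven dams.

The threshold is uncertain, so she should order in batches and compare the first live births with colony records. Small litters with bright nuclei would call for moving toward 10 mg/kg. Full litters alone would not prove that the labeled neurons are unharmed.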